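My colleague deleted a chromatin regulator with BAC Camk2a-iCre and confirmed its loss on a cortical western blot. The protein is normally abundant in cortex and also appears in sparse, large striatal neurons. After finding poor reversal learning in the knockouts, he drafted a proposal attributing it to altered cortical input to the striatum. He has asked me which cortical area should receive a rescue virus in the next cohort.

Stain the knockout striatum for the protein and choline acetyltransferase (ChAT) before choosing any rescue site. Those large neurons may be cholinergic interneurons, and this driver should be expected to recombine in roughly 80% of that population. A cortical blot cannot reveal this.

In controls, find the fraction f of protein-positive striatal cells that are cholinergic. In a reporter cross, find the fraction r of cholinergic cells labeled, since the 80% figure has a narrow evidence base. If other expressing cells are spared and the protein has cleared, about 1 − f × r of positive nuclei should remain, possibly just a fifth. Check that against Cre-negative littermates, and count ChAT cells separately to see whether they survive.

If both populations lose the protein, either could impair reversal learning. Compare cortical viral Cre with ChAT-Cre deletion before committing to cortical rescue. ChAT-Cre also reaches nearly all basal forebrain cholinergic neurons, so if they express the gene, a striatal explanation will need striatum-restricted deletion or local rescue.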